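Ribosome researchers might reasonably assume that a ribosomal protein stays with its subunit. But when EDTA is added to separate subunits, the withdrawal of magnesium also frees certain proteins, including the standard marker RPS10. The marker then misses a subunit that is really there.

Cell culturists might equally assume that dwindling harvests mean spent tissue. With heart fragments in serum-free medium, however, the collecting enzyme probably removes the fibronectin that emerging cells grip. In each case, a reagent overreaches, and the resulting gap looks like biology.

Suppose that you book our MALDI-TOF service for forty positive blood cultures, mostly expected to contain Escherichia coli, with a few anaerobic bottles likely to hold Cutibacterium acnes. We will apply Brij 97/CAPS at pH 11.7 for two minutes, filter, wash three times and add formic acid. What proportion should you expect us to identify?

Our buffer is aimed at blood cells, as those reagents are aimed at subunit contacts and cell attachments, but your bacteria are exposed too. Expect roughly 85% overall, and more for species that tolerate it well. That respectable figure could conceal the loss of an entire minority species. And whereas a dish can be recoated, nothing added afterwards restores cells lost during filtering.

C. acnes can fail completely in spite of its thick wall, and Neisseria meningitidis often fails, reportedly because the buffer lyses both. Facilities have had differing outcomes, so check tolerance by species and disregard wall type. Send us seeded, blood-containing bottles of your targets, an E. coli control, and colonies of each. For your own specimens, subculture untreated broth, anaerobically for C. acnes, and score agreement separately for every species.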